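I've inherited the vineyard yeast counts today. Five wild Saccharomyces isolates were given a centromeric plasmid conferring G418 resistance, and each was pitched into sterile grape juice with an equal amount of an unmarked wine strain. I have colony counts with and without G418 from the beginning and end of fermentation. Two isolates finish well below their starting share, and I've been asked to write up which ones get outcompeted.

That marker is on a plasmid, in wild hosts, with nothing selecting for it. Any cell that dropped it has been scored as wine strain, so I can't call those two weak yet. I'll ferment each of the five alone for the same duration, plate without G418, and patch at least 100 colonies to get the retained fraction, r. If it's near 1, the counts stand. Otherwise I'll fingerprint sensitive colonies from the mixtures or, failing that, divide resistant counts by r before subtracting from totals.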